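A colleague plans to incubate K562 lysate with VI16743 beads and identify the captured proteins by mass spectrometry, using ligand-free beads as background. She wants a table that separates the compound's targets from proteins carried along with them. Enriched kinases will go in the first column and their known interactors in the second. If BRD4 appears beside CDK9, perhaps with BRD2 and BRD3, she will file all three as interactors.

That filing would be premature. Chemically diverse kinase-inhibitor beads enrich these three BET proteins together, and LY294002 binds BRD4's first bromodomain directly. For VI16743, enrichment is less certain and direct binding is unproven, but recovering CDK9 doesn't rule it out.

She should split one lysate among ligand-free beads and VI16743 beads with vehicle, saturating JQ1, or MgATP, then blot for BRD4, BRD2 and CDK9. Direct binding is supported if the BET proteins exceed background, leave with JQ1 while CDK9 stays, and stay when MgATP removes CDK9. Meanwhile, she should enter them as putative direct binders, with indirect capture still possible.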